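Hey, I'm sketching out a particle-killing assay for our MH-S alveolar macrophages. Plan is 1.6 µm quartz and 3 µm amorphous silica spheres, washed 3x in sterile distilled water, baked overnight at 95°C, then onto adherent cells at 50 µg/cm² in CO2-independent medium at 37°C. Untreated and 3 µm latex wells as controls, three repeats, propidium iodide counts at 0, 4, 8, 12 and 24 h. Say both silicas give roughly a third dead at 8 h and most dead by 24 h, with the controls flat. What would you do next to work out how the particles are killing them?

Suppose the follow-up blamed particle uptake when the real killer was dissolved in the medium. Untreated and latex wells would both look fine, because neither contains anything released by silica. The unseen step would be preparation or incubation leaving a toxic solute.

For that to explain the result, two differently made silicas would each have to release enough to kill most cells, on similar schedules, after three washes. Washing removes most readily soluble material, and the silicic acid released later is poorly toxic, with quartz dissolving especially slowly. Surface-generated radicals are short-lived and act close to the particle. Endotoxin would survive 95°C, but traces generally activate macrophages without causing this much death so quickly. A soluble cause is therefore unlikely, and one well receiving particle-free supernatant from silica incubated in medium would be enough to check it.

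The likeliest reading is direct particle toxicity, with silica surfaces damaging phagolysosomal membranes after uptake. Killing by amorphous spheres is reasonable in culture, especially with little serum to coat them. Propidium iodide cannot identify the route, however, because both primary necrosis and late apoptosis admit it.

The next experiment should test whether killing requires phagocytosis. Compare both silicas with and without cytochalasin D over the first 8 hours, including inhibitor-only wells and confirming that internalization is blocked. Protection would implicate uptake, while continued killing would point to plasma membrane damage. Alongside this, preload lysosomes with fluorescent dextran and image single cells for uptake, dextran leakage, mitochondrial depolarization, caspase-3/7 activation and propidium iodide entry, using latex as the harmless uptake comparison. The expected order is uptake, then lysosomal leakage, then a mixture of apoptotic and necrotic death. Caspase and cathepsin inhibitors can then test which downstream steps are required.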